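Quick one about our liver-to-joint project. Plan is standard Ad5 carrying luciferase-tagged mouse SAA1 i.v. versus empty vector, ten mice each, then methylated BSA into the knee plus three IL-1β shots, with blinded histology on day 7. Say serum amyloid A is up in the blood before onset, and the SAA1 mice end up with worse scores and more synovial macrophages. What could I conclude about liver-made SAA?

You could reasonably conclude that raising SAA1 production in the liver is sufficient to worsen this arthritis and increase synovial macrophage accumulation, most likely through SAA1 carried in the blood.

The attribution to the liver depends on where the vector goes, so I did consider whether it could transduce the knee and make SAA1 there. For that to explain the result, joint expression would have to rival the protein arriving from the circulation. That is very unlikely with standard intravenous Ad5 in mice. It is cleared from the blood within minutes, largely by the liver, and hepatocytes account for the overwhelming majority of transgene expression, with much less in the spleen and other organs. A knee receives a tiny share of the dose, and the circulating vector is essentially gone before arthritis makes the synovial vessels leaky. The luciferase tag lets you illustrate the distribution if you want an image for the figure, but I would not hold up the experiment over it.

The rest of the design supports the same reading. Both groups receive adenovirus, methylated BSA and IL-1β, so vector inflammation and the arthritis trigger are shared. Blood SAA rises before onset, which means the initial elevation cannot be a consequence of worse joint disease. Ten mice per group with blinded scoring is a reasonable basis for detecting a clear difference.

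I would write it as: "Hepatic overexpression of SAA1 raises circulating SAA and aggravates methylated BSA/IL-1β arthritis, with increased synovial macrophage accumulation." That is a claim about sufficiency in a joint that has already been challenged. If you later want to know whether the liver's own SAA is required for the disease, liver-specific knockdown or deletion would answer that.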